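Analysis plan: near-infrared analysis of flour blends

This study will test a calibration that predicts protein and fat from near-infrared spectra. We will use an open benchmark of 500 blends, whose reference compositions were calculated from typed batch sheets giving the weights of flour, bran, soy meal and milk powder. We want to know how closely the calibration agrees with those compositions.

Before scoring, we will screen the references for impossible compositions, compare component weights with normal recipes, and reconcile them with batch totals. A few grossly mistyped weights can make a good calibration look imprecise, because the standard deviation squares each error. We will correct entries only on independent evidence, recalculate compositions, and exclude irreparable blends from the corrected set. Poor prediction alone will never justify exclusion. Mean absolute error and agreement limits (mean difference ± 1.96 standard deviations) will be reported against both original and corrected references, with all changes counted.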